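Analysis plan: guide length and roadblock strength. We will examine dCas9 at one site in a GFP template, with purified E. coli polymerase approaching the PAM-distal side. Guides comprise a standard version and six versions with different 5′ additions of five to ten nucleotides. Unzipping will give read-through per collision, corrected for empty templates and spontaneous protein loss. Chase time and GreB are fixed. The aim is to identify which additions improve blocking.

Before examining outcomes, we will classify each addition as unpaired or able to pair with the displaced DNA strand. Pooling by length would mix opposing effects. Unpaired tails are expected to raise read-through, probably by helping the hybrid peel, whereas paired additions should lower it by bridging the bubble.

Each guide will be compared with the standard version, and each bridging candidate also with a length-matched unpaired control, added if necessary. Unpaired guides will never serve as the neutral baseline. Because evidence for their effect is limited, we will estimate it separately for each tail.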